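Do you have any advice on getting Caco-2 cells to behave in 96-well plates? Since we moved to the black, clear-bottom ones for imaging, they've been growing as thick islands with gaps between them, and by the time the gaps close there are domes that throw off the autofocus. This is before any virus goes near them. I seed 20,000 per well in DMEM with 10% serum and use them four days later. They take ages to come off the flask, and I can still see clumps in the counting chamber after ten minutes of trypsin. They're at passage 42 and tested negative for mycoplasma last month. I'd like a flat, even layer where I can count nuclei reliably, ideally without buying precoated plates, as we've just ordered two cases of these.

The clumpy suspension is the likeliest cause, with poorer attachment to the new plates second. Domes are normal once Caco-2 cells are confluent, so aim to image earlier.

- Split flasks at 70 to 80% confluence. Rinse twice with calcium-free PBS, then use warm 0.25% trypsin-EDTA for about ten minutes. Pipette thoroughly and pass through a 40 µm strainer.
- Check that the plates are tissue-culture treated, and coat them yourself with collagen I at 50 µg/mL for an hour, then rinse.
- Leave seeded plates at room temperature for 20 minutes so the cells settle evenly.

Compare 10,000, 20,000 and 30,000 cells on coated and uncoated wells of one plate, imaging on days two and three. If single cells on collagen still pile up, thaw an earlier passage.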